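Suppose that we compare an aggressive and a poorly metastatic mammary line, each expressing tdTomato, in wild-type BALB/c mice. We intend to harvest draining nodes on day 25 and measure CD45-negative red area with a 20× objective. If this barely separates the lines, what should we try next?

The measurement assumes that label and cell stay together for weeks. When they part, signal builds up wherever the label is retained. PET scans of metal-labelled cells overstate arrival in bone for this reason, since metal released by dying cells deposits there.

In a draining node, follicular dendritic cells provide the depot. They hold tumour-derived tdTomato regardless of metastasis and survive CD45 exclusion. Both lines can load them, making different metastatic abilities look alike, and greater sensitivity would not help.

The next step is to identify what is red. Stain at least three separated levels for CD21/35 and IgD. Exclude the follicular networks and macrophage puncta, then express the area of intact, reporter-filled tumour cells as a percentage of node area. Measure network signal separately to see how much it contributed, and replace the fixed harvest day with matched primary tumour sizes.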